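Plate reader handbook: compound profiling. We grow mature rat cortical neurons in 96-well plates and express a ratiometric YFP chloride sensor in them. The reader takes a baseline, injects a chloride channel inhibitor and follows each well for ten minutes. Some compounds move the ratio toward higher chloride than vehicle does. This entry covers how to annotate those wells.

Marking these wells "acid quenching" could discard real influx. An inhibitor may depolarize neurons, drawing chloride through routes it leaves open.

1. Retest compound and vehicle in about 8 mM external chloride, substituting gluconate, to remove the inward drive. A vanished rise supports influx, while a surviving one suggests pH or optical interference.
2. Include pH indicator wells, because substitution can shift pH.
3. Apply the compound to sister cultures under current clamp, because the ratio cannot report voltage. Depolarizing by 10 mV lifts equilibrium chloride by about half.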